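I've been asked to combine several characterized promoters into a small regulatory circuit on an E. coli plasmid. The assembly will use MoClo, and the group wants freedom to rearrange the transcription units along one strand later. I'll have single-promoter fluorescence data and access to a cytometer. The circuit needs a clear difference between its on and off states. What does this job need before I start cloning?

I can't assume those promoter strengths will survive the move. Each position brings its own four-base upstream scar, and that alone can change output more than tenfold. Among A, E, F and G, J23100 does worst after E and pBAD after F, whereas pTet hardly moves.

Why would four bases do so much? Altered contact with RNA polymerase seems likely, but it hasn't been confirmed. A cryptic binding site or a change in DNA structure could also explain it. I don't need to choose among these, because I'll select spacers by the expression they give. My procedure is the same under any of those explanations.

I'll begin by setting a fluorescent reporter target for each promoter, either the level of a working construct or something like tenfold induction. Next I'll choose a scar to screen behind. The promoter's weakest will do, though it hasn't been shown to be a better choice.

Then I'll put 36 random bases between that scar and the promoter. This takes inverse PCR with two phosphorylated primers, each with 18 degenerate bases at the 5' end, followed by blunt ligation. I'll screen around two 96-well plates per promoter on the cytometer. Regulated promoters need their regulator present and readings both with and without inducer.

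I'll retest and sequence the clones that match, and register each spacer with its promoter as one part. If a promoter appears twice, its copies get different spacers so that I don't encourage recombination. Even pTet gets one, since every insulated promoter helps the circuit.

Designing a neutral-looking spacer would be quicker, but those can behave well in lone reporters and leave a circuit erratic. It's also unsettled whether all screened matches insulate equally well. I expect induction ratios typically within twofold of the average across gene orders. I'll order the degenerate primers now and measure every finished arrangement before handing it over.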